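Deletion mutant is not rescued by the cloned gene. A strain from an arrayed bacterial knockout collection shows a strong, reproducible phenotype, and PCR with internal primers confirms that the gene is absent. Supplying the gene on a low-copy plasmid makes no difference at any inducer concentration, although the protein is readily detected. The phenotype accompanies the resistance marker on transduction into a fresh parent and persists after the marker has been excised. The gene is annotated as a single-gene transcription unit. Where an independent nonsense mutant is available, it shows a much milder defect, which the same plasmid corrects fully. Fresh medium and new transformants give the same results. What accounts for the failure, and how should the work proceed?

The deletion most likely removes something besides the coding function, such as a neighbour's promoter, the start or end of an adjacent gene, or a small RNA. Library deletions follow the gene boundaries assumed at construction, so the strain can effectively be a double mutant. The nonsense allele preserves that DNA, so its mild, complementable defect probably represents the protein's true contribution. Annotation as a single-gene unit does not exclude any of this.

The main alternative is a secondary mutation close enough to cotransduce with the marker. Transduction argues against unlinked mutations, and excision against an effect of the cassette, although the scar could still interfere.

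First map the construction primers' homology arms and compare the interval between them with the current annotation on both strands. If it reaches a neighbour or its control region, build a narrower deletion that spares them. Sequence the junctions and flanks, inspect available transcription start and RNA-seq data for signals within the deleted interval, and measure both neighbours by RT-qPCR in the parent, deletion and nonsense strains. If one is truncated or has dropped, supply it together with the original gene, since full rescue may need both. If neither has changed, try a genomic fragment spanning the whole locus, which should also supply any small RNA.

Should that fail, rebuild the same deletion in a clean parent. Loss of the severe phenotype points to a linked mutation, which genome sequencing of the original should locate. Persistence implicates the deleted DNA or scar, and smaller deletions will map it. Meanwhile, base conclusions about the protein on the nonsense mutant and its complemented derivative.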